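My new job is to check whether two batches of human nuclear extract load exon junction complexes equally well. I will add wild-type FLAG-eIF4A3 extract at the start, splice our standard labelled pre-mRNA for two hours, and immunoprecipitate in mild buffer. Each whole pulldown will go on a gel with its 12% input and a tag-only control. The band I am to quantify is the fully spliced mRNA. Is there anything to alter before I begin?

Most people would simply run the mild pulldown and normalise to input, and here I agree. I would want 1% Empigen BB if I were scoring stalled intermediates, which eIF4A3 can recover even without a deposition site. But my band is fully spliced mRNA. At that stage, RNA lacking the site gives no signal even in mild buffer, so recovery reflects deposition.

I will leave the buffer alone, use no crosslinking, and compare the batches on the mRNA band using (pulldown − tag-only background) ÷ input signal × 0.12.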